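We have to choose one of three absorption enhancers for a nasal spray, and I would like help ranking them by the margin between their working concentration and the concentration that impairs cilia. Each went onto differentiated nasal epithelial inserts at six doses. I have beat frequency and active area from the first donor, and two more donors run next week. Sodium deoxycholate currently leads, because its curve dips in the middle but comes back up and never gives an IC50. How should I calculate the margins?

A curve that comes back up as a detergent gets more concentrated is a warning. Largely dead cultures can yield substantial active area and plausible frequency, perhaps from moving debris or detached cells. Both readouts derive from the same pixel fluctuations, so filtering on area will not protect you, and your most damaging enhancer could rank first. Establish survival before calculating margins.

1. Next week, collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance and run resazurin, all on the same inserts. Fix representative ones for histology. Treat the first donor as provisional without these data.
2. Calculate viability as 100 × (sample − blank)/(vehicle − blank), matching vehicle by donor and run.
3. Call an insert destroyed when low viability is backed by high LDH, barrier collapse or cell loss in sections. Start at 50%, check that against pilot histology, and lock it. Never exclude on resistance or LDH alone. Leaky tissue can recover, and mild stress can raise resazurin, so read the assays together.
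4. Remove destroyed inserts from both fits, however convincing their videos look. This matters most for your ranking. Plot them with separate symbols and list them by dose as cytotoxic.
5. Keep low active areas from survivors, since these show ciliary impairment. Fit frequency only where area exceeds the noise floor and you can see beating. Otherwise, record it as not quantifiable.
6. Divide each effect concentration by the working concentration. If too few doses remain for a curve, bracket the margin using the highest no-effect and lowest effect doses. A cytotoxic dose never counts as a no-effect dose.
7. Plot both readouts against viability, watch the rebound videos, and compare your effect doses with those for resistance and LDH.

The exclusion rule rests on limited evidence, and no cutoff is validated. Repeat the ranking at 30%, at 70% and with every insert included, and report whether the winner changes.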